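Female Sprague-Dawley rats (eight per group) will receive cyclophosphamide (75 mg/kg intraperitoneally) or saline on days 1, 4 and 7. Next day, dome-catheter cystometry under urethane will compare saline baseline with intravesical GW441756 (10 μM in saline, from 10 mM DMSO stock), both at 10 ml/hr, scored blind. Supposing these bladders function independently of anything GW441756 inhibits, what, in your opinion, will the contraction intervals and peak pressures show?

By day 8, a cyclophosphamide-treated bladder has met urinary acrolein three times, most recently the day before. It should still be inflamed, with a leaky lining and sensitised afferents that trigger voiding at low volumes. Under urethane the voiding reflex persists, and the bladder fills at about 0.17 ml per minute, emptying every few minutes. At the switch to drug, the filling rate stays the same and, by assumption, the inhibitor's targets are irrelevant. What remains new to the tissue is the solvent and the passage of time.

DMSO can alter urothelial permeability, sensory nerve activity and muscle contraction, and the saline baseline contains none. However, diluting 10 mM to 10 μM leaves only 0.1% DMSO, about 14 mM. That is five hundred times below the 50% used for therapeutic instillation, and it adds roughly 5% to the osmolarity of saline, trivial for a surface normally bathed in urine. A damaged lining admits solvent more readily, but cannot concentrate it above that low level, so an appreciable effect is unlikely in either group.

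The drug also always comes second, when the bladder has experienced more filling cycles and longer anaesthesia. Recovery from catheter placement or a change in anaesthetic depth could therefore resemble a drug response. Urethane is long-acting, though, and each void relieves the stretch. Once baseline cycles have settled, drift over an ordinary session should be small beside the effect of cystitis.

Contraction intervals and peak pressures should therefore remain essentially at each rat's saline baseline during GW441756, in both groups. The cyclophosphamide rats should have shorter intervals than controls both before and during the drug, and any group difference in peak pressure, which is less predictable, should likewise persist.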